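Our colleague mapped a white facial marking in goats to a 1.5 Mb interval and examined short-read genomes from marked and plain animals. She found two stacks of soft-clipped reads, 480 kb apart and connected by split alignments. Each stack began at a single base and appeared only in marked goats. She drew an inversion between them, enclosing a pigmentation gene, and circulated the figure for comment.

The figure is premature. When marked goats carry DNA that the reference lacks, reads from it can align to a small repeat elsewhere. They are clipped where the resemblance ends, always at the same base and only in carriers. An intact site can therefore look just as convincing as a broken one. I recommend the following work.

1. Tabulate all stacks in the interval as candidate sites, with their mate and supplementary alignment positions.

2. Search the aligned and clipped portions against the genome. Look for brief matches, a repeat common to both sites, and sequence with no match.

3. Most importantly, run long-range PCR across each site and sequence the products with long reads. Use cleanly aligned flanks for primers and allow for much longer products than predicted. Compare marked and plain goats, preferably homozygotes, because a short allele can outcompete a long one. A site with reference sequence in marked homozygotes is probably intact.

4. Build a consensus of the new allele, correct it with the short reads, and insert it into the reference where its flanks belong. Refine the junctions until carrier reads pass through unclipped.

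5. Remap every goat and revisit all the original sites. A complete explanation removes both stacks, and plain goats should appear deleted for any added sequence. A surviving stack points to an assembly mistake or another variant.

6. Genotype by depth and junction reads, watching for intermediate lengths. Check whether this genotype, fitted as a covariate, absorbs the association. Causality will still require functional work.

7. Examine related species before naming the event, since the reference goat may have lost ancestral sequence.

The inversion may prove real. Evidence for this artefact is too narrow to say how common it is. For now, remove the drawn breakpoints and state only that trait-associated clipped reads map to these positions.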